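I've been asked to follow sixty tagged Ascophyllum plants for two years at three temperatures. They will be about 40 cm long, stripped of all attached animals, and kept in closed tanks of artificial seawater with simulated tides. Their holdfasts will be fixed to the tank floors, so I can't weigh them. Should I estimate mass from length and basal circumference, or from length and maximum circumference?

Girth is a bulk measurement, and a bulk measurement reads high whenever something besides the target contributes to it. On a shore, that something can be mussels. They settle in the canopy, fatten the bundle, and bind the shoots so that separating them breaks them.

But that requires mussels to arrive. My plants start free of animals, and a closed artificial supply brings in no larvae. The tape will enclose only seaweed, and I can gather the shoots freely at every visit.

Measuring at the base would therefore cost precision and buy nothing. I'll use length times maximum circumference squared, calibrated by measuring and weighing spare plants across the expected size range.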